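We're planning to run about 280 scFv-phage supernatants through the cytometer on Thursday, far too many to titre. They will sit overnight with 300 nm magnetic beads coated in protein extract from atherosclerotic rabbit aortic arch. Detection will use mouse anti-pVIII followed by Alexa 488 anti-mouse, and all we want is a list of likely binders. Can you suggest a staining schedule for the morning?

Start by adding anti-pVIII, at 1 µg/mL, to the wells just as they are, free phage included. After an hour at room temperature, spin for 10 minutes at 8,000 × g, wash once with PBS and apply the secondary at 3.75 µg/mL.

Resist spinning the beads down first. That makes concentrated phage give extra signal even without an scFv, putting your best producers on the list. Delaying the spin and wash keeps background uniformly low between 10^8 and 10^10 pfu/mL. Run scFv-free phage across that span, and list the clones giving at least double their average fluorescence.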